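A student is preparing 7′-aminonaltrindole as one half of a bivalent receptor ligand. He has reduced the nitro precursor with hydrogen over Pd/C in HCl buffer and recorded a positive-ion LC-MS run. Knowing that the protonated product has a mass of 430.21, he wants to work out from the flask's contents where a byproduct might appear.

Most chemists would first add two for over-reduction, but that counts only hydrogen as a reactant. HCl can contribute chlorine, probably to the phenol ring, even under these conditions. Gaining chlorine-35 and losing hydrogen adds 34.969 − 1.008 = 33.961, giving 464.17. Chlorine-37 is about one-third as abundant, so a proportionately smaller 466.17 must coelute. Evidence for this reaction is sparse, so he should test his crude for that pair first. Because substitution requires a chlorine source, hydrogenating the free base with acetic acid instead of HCl avoids it.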